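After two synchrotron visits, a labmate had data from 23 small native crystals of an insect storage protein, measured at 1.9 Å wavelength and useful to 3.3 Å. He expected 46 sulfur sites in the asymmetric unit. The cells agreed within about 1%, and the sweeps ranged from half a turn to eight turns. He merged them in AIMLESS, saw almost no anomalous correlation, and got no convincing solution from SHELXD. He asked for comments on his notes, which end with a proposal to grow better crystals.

Most people would do as he did and then start discarding crystals. However, sulfur Bijvoet differences are only about 1%, and residual scaling errors can bury them at any multiplicity. The merging program alone can decide whether the sites are found.

He should first give all 23 consistently indexed, unmerged sets to phenix.scale_and_merge, keeping Friedel mates separate. It scales locally and weights data sets to preserve anomalous differences. Lowering minimum_datafile_fraction from 0.30 to 0.05, or below his smallest-to-largest ratio of observation counts, retains the short sweeps. Zero anomalous correlation in an individual crystal does not justify rejection, although true non-isomorphism does.

Rough aims are a half-set anomalous correlation of 0.6, multiplicity in the hundreds, and overall I/σ well above 100. If signal stays weak, he should add long, low-dose sweeps.

Next he should cut where SHELXC's d″/σ falls to 1.3–1.4, run up to 10,000 SHELXD trials, and confirm any separate high-scoring group by density modification. This advice rests on one protein, with XSCALE untested, so he should compare merges himself.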